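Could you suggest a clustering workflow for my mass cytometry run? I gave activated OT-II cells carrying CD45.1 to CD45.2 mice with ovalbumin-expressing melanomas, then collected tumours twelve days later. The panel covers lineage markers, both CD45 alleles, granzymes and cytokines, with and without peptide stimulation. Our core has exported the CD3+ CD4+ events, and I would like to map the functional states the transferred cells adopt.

Request the full files first. Activated donors in tumours can yield a large CD4-negative population with more granzyme and killing activity but less cytokine co-production. Your export would discard it, making donors appear fewer, less cytotoxic and more polyfunctional.

Select live CD45.1+ single cells, setting the cutoff with tumour-bearing mice given no cells, and cluster that entire population. Afterwards, divide it by CD4 and report function overall and by subset. Measure the negative fraction in your unstimulated samples, since peptide can lower CD4 and the fraction in your model is unknown.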